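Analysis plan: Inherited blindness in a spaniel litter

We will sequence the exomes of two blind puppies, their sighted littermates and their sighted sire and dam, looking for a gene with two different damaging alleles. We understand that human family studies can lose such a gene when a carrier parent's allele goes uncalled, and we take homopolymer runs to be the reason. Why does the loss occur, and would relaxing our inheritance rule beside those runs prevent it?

A rule demanding one call from each parent rejects the true gene whenever either call is missing, however good the puppies' genotypes are. An adjacent homopolymer is only a candidate reason for the miss. Thin parental coverage could also be responsible, so an exemption for runs might not suffice.

We will therefore select genes in which both blind puppies share at least two rare heterozygous variants, and assign origin afterward. Pairs lacking a parental call will be retained in any sequence context for inspection of both parents' reads and Sanger confirmation.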